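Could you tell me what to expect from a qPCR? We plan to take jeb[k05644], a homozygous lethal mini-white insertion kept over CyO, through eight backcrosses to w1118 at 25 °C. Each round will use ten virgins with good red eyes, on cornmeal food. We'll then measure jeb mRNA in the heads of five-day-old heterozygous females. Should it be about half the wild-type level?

Before predicting a number, I'd ask what your selection follows. You want an insertion at one address, but you're choosing by a marker that works at many. Such a marker's strength varies with its location and copy number. If a stock holds two copies and the crosses let them part, favouring the strong signal can steadily remove the weaker copy.

Here the balancer holds the chromosome together until you pass it through females without CyO. Then it recombines, and this allele is known to have a companion in at least one stock. The jeb insertion gives orange eyes, while red comes from a second insertion. If your stock is the same, picking red risks a line with no jeb insertion at all. That line can have about a third more jeb mRNA, for unknown reasons, and you might conclude that the allele activates the gene. Both insertions are homozygous lethal, so lethality won't warn you.

Compare females of the same age at every generation, and start a line from each shade, including the palest. Once the founders have bred, test them by PCR with one primer in the transposon and one in jeb. Continue with positive lines until carriers give just one pigmented shade, then genotype again. True heterozygous females have about a quarter less mRNA than wild type when measured as whole flies, so don't count on half, though the reduction in heads may differ.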